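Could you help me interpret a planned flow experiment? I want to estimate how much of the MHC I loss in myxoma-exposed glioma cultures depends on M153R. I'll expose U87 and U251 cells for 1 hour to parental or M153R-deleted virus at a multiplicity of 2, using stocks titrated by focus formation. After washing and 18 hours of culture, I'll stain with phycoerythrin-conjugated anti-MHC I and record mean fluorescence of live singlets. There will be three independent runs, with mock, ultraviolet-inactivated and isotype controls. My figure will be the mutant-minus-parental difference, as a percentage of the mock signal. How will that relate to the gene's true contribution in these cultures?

Following the signal from the inoculum onwards, the first place it could go astray is unequal infection. A multiplicity of 2 ideally reaches about 86% of cells, and a mutant stock 25% weaker than you think would still reach 78%. Focus titration matches infectious units, and M153R acts after entry by ubiquitinating host membrane proteins, so a large infection deficit within 18 hours is unlikely. A modest mismatch would alter only the M153R-independent loss in your mutant sample, probably by a few points.

Next, MHC I is internalised and largely degraded. Your antibody misses any intracellular remainder, which is appropriate for measuring surface loss. Uninfected cells dilute the effect, but they belong in a culture-wide estimate.

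Finally, washing and gating leave detached and dead cells behind. To distort the comparison, one virus would have to remove substantially more low-MHC cells than the other. That is unlikely this early, and pooling floating cells at harvest limits it further.

Your figure should therefore be positive and close to M153R's true contribution in these cultures. Subtract background and report it as percentage points of mock signal. For the share of the loss attributable to M153R, divide the same difference by mock minus parental.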